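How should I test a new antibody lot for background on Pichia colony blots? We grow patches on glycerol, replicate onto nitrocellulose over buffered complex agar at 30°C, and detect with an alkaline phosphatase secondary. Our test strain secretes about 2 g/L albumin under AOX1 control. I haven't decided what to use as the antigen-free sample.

The choice turns on whether your blank lacks the antigen or merely has its production turned down. Repression usually leaves a remainder, and a sensitive response can make that remainder look large. Fly geneticists meet this when a drug-stabilised repressor is supposed to postpone gene knockdown until adulthood. At 25°C, enough knockdown escapes that the flies emerge already impaired.

Your tempting blank is the producer on a methanol-free plate. But AOX1 is probably partly derepressed once cells leave glycerol, and a sliver of such a large output, trapped on a membrane and amplified by an enzyme, could saturate the stain. You would call real albumin background and reject a good antibody.

Although the evidence is sparse, expect a strong secretor to be as dark at 0% methanol as at 1%. Visible grading, over roughly 0.05–0.2%, is something to expect only from weak secretors. Use an empty-vector strain as your antigen-free sample, patched beside the producer. Wash off all cells before staining, since their phosphatases convert NBT/BCIP, and develop old and new lots for the same time. If the empty-vector patch stains, investigate nonspecific binding or leftover phosphatase. If it stays pale beside a dark producer, accept the lot.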